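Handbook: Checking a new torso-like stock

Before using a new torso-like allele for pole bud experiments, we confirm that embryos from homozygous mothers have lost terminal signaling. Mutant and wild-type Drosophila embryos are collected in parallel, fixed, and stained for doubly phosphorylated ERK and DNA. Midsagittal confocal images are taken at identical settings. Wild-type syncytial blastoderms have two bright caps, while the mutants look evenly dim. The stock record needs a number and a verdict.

1. Measure the pole-to-trunk intensity ratio in each embryo, using consistently placed regions after subtracting background. This ordinary comparison suits the stain. It becomes misleading with a strongly expressed PIP3 sensor such as GFP:Grp1[PH], which can stay polar without Torso, possibly through binding to other lipids. That reporter calls for membrane-to-cytoplasm ratios in single buds followed through mitosis. Here an antibody detects phosphorylated ERK, so there is no lipid sensor to linger at the poles.
2. Match embryos by nuclear density, because ERK activation changes with developmental stage.
3. Score the anterior and posterior separately, since losing Torso-like should remove both caps. Exclude saturated images, which understate enrichment.
4. Compare genotypes with a Mann–Whitney test at each pole, counting each embryo once, because pixels within an embryo are not independent.
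5. Record loss of detectable terminal signaling if mutant ratios lie near one and wild-type ratios are clearly higher. The bright controls show that the staining worked, so the missing caps can be taken at face value.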